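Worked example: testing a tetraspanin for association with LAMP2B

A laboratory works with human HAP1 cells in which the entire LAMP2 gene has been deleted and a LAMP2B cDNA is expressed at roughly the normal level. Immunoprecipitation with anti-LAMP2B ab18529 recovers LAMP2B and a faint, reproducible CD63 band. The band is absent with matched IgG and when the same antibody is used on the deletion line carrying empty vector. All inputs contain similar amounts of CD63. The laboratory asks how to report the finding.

Report that CD63 co-precipitates with LAMP2B in these cells, and show the controls already in hand.

A faint CD63 band obtained with ab18529 is ambiguous when the lysate contains LAMP2A. The antibody can recover that isoform too, together with its associated CD63 and Alix. In such lysates, the eluate must be blotted for LAMP2A, and a mixed pulldown repeated in cells lacking it. Here, however, the whole gene is gone, and a LAMP2B cDNA cannot supply exon 9A. There is no LAMP2A to capture, so neither an additional isoform blot nor another knockout is needed.

The ordinary reading of the controls therefore applies. The clean IgG lane argues against adhesion to beads or immunoglobulin. The empty-vector lane shows that recovery requires LAMP2B, and the matched inputs exclude a simple difference in CD63 abundance.

Present inputs and eluates together at unsaturated exposures, state the fraction of each that was loaded, and describe the cell line in the legend. As with any co-immunoprecipitation, the association may be direct or bridged by other molecules.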